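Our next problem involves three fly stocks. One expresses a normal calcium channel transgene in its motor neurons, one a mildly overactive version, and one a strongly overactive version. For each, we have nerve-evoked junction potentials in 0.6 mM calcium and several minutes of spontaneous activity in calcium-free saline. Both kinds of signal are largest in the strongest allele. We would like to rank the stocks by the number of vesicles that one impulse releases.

Your ranking depends on what you call one vesicle. Those calcium-free records look safe because they lack giant events, yet hyperexcitable terminals can go on producing oversized minis, most likely from simultaneous fusions. Dividing by them would penalize the very stocks that may release most.

Instead, run three separate calcium titrations, each aiming at 80% failures. Begin around 0.14 mM and expect the strong allele to need less. Leave out tetrodotoxin, and keep the stimulus comfortably above threshold so that silence means failed release. Accumulate about a hundred correctly timed responses per histogram. The lowest nonzero peak gives q. Don't borrow it from another stock, since a normal peak has been established in only one mutant genotype.

As a check, divide the mean low-calcium response, zeros included, by ln(trials/failures). You should recover approximately q. A higher value hints that vesicles aren't leaving independently.

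Finally, provided resting potential and input resistance are comparable across salines, rank by m = V/[q(1 − V/D)]. Here V is the response at 0.6 mM, and D is reversal minus resting potential.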